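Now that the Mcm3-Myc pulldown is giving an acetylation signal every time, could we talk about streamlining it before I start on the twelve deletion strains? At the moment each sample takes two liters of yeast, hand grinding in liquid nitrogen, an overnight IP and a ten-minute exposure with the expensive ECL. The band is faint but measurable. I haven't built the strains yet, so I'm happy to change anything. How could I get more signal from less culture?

Test the tag before building the strains, since it may be suppressing acetylation. Pull down untagged Mcm3 natively through Mcm4-GFP, confirm its band is resolved from the other Mcms, and compare signal per silver-stained Mcm3 with your Myc prep. If it's stronger, use that route.

Otherwise, I'd put His10-3xFLAG on Mcm3, bead beat TCA-treated cells, and purify on nickel for two hours in buffered 6 M guanidine at pH 8, washing in fresh 8 M urea. That stops deacetylases, recovers chromatin-bound Mcm3, and removes both the grinding and the overnight IP.

Elute small, load 90% for acetyllysine and use the rest for FLAG normalization. Compare 100, 250 and 500 mL against your current prep, include an untagged control, and check growth and acetylation per unit Mcm3 before making the deletions in that parent.

If nickel gives too much background, boil in 1% SDS, dilute tenfold into Triton buffer and use FLAG resin. You can test that lysis now with your Myc strain and anti-Myc nanobody beads.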